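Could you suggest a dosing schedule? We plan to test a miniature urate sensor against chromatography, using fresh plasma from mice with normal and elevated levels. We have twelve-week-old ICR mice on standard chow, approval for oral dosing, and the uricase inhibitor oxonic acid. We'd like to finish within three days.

You're relying on a partly blocked process falling behind, but one with ample headroom keeps up. In ion channels, greatly reducing a labelling reagent can barely slow labelling, probably because another step is limiting. Your mice probably have uricase to spare, so you could get two sets of baseline samples.

Even 1.5 g/kg twice daily for three days can leave urate near saline levels at four hours. Add the precursor inosine, 1.5 g/kg per dose, and expect only about 120 µM. Results are mixed across labs: inhibitor alone at 250 mg/kg daily can work in Kunming mice, but over seven days and with kidney injury. Rather than scaling from injections, pilot saline, each compound and both, and choose your collection time from bleeds at one, two, four and eight hours.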